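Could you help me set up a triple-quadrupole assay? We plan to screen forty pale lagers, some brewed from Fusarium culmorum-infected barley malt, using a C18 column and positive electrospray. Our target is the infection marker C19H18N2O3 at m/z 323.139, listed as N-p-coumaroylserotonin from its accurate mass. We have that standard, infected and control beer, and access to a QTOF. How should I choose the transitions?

Your target's name rests on a single number, measured in a mixture full of related compounds. Whenever different things give the same reading, they tend to be counted as one and given the familiar name. Microbiologists meet this when a circular plasmid, once cut open, lands on the gel band of a similarly sized linear one, and only sequencing or specific probes reveal both.

Your shared reading is the precursor mass, which stays the same whichever side of the amide bond carries an oxygen. Tune on the standard and you could miss the marker, passing infected beers as clean.

In this kind of beer, the marker is not coumaroylserotonin. It gives cinnamoyl at 131.05 instead of coumaroyl at 147.04, so the extra oxygen belongs to the amine half. The evidence is narrow, so confirm that on your QTOF. Then start with 323.1 → 131.05, test 103.05 and 77.04 as qualifiers, and optimize collision energies on infected-beer extract. Keep 323.1 → 147.04 during development and spike in the standard, which should form a separate peak. Finally, check that your transitions coelute with the original feature and read higher in infected beer than in the control.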